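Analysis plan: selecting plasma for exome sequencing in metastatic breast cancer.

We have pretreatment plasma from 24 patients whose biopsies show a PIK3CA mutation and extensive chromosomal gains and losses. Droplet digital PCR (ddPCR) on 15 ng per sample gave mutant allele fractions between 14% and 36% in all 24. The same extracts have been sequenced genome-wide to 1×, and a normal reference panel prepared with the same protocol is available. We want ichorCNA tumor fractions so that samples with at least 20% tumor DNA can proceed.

We will use the standard ichorCNA workflow and take its estimates at face value after routine review. Extra calibration matters when ddPCR finds little or no mutation, because ichorCNA may then plateau near 5% or fall to zero, and a negative locus cannot limit overall burden. Here the lowest allele fraction is 14%, suggesting a tumor fraction around 28%. There are no negatives to explain, and the expected values lie far above any such plateau. The tumors also carry the copy number changes that the software needs.

1. Align the reads, mark duplicates, and confirm that each library has the intended coverage.

2. Count well-mapped reads in 1 Mb bins. Correct for GC content and mappability, and normalize against the existing panel.

3. Run ichorCNA with ordinary starting values, using normal fractions from 0.5 to 0.9 and ploidies of 2 and 3.

4. Inspect each genome-wide plot. Confirm that the segments sit near their assigned copy number levels and that the chosen solution does not label most alterations subclonal. Repeat unusually noisy libraries.

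5. Compare each estimate with twice its ddPCR allele fraction, which gives a rough expected range of 28% to 72%. Doubling assumes a heterozygous mutation at a diploid locus, so a gain of mutant PIK3CA can make it an overestimate. For large disagreements, review local copy number, alternative ploidy solutions and sample identity.

6. Report tumor fraction, ploidy and allele fraction for each patient, noting any manually selected solution.

7. Send samples that pass review and reach 20% for exome sequencing.

No additional low-burden controls or fragment length model are required, because better resolution at a few percent would not change which of these samples qualify.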